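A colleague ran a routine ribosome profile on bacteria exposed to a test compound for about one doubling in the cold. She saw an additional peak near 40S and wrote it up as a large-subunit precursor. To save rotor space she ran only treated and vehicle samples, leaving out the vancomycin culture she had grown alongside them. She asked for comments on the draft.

The omitted culture matters, because it might show the same peak. In E. coli at 15°C, a doubling in vancomycin can produce a roughly 40S particle although the drug does not target ribosomes. Lysis may explain this, and how widely it happens is unknown.

She should repeat the experiment with that control at every harvest, adding labeled uridine at dosing and sampling from the first few minutes. The word "precursor" is justified if her particle appears early, carries unprocessed rRNA and assembly factors, and passes its label to mature ribosomes after drug removal.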